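Finding a tracking dye only in lung macrophages before and after an allergy experiment invites the conclusion that it stayed there throughout. Yet the mice's dendritic cells can carry it temporarily, possibly after engulfing labelled cells. A tidy endpoint can conceal a different state along the way.

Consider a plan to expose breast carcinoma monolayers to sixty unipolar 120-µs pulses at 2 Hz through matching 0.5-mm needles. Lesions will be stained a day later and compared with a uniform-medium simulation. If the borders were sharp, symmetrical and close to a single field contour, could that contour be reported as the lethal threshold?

Here, too, a neat final picture is being asked to vouch for an unobserved history. Recovery that proceeds evenly can reduce an effect without leaving any irregularity. The outer ring of dead cells, like the stray dye, may be gone before inspection, probably through detachment and repopulation. The remaining lesion could stay symmetrical while matching too high a field.

Nor would neatness validate the simulation. Lethal trains of pulses around 100 µs or longer can insulate a thin cathode with bubbles, shifting local fields in either direction. Earlier staining cannot repair that.

These problems do not appear in every laboratory, so test for them before reporting a value. Pair a 1.2-mm cathode with the 0.5-mm anode, 2.2 mm between centres, verify that no gas collects, and simulate that arrangement. Stain at 2–4 hours, confirm the timing against separate wells up to 24 hours, and measure from the anode's centre, perpendicular to the line joining the electrodes.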